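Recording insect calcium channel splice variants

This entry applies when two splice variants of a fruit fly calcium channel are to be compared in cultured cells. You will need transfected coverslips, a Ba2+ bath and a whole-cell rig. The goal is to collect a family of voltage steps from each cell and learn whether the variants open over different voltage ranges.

1. Repeat a step to +10 mV for each variant, and graph the peaks in order. Shrinking peaks would warp a voltage family, whereas stable ones permit ordinary steps.
2. If they shrink, do not count on longer pauses. Trichoplax CaV2 in HEK-293T cells keeps losing Ba2+ current with 60 s rests, yet a 50 ms prepulse to -200 mV halts the loss.
3. Run the repeated step with and without that prepulse just before each test, holding at -100 mV with 30 s rests. Begin with a few cells, as seals may suffer.
4. Judge by steadiness across pulses. In the Trichoplax channel, the prepulse leaves less current than the first unconditioned Ba2+ response, so a smaller peak does not mean failure.

Is this certain to help? It is dependable for Trichoplax CaV2 under particular recording conditions, but for a fly channel it is just something to try. If it eliminates the decline, give it to both variants on every sweep so that they remain comparable.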